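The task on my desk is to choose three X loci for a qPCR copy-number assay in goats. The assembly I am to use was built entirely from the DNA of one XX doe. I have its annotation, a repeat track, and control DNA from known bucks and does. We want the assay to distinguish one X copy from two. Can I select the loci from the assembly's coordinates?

I first ask whether something labelled X could turn out to be missing from females. That can happen when an assembly comes from a male, or from an animal of unknown sex, even if no Y is listed. The tree shrew reference TS_3.0 has a male-only block of more than a megabase on its X, likely misassembled Y. With a reference of that kind, I would compare local DNA depth between the sexes before choosing anything.

This reference, however, comes entirely from an XX doe. There was no Y in the source DNA, so the assembler had none to put in the wrong place. My loci cannot be misplaced Y, and I can follow the normal design procedure.

1. I'll pick three well-separated loci on the assembled X, away from the pseudoautosomal region, since sequence shared by X and Y has equal copy number in both sexes.
2. I'll use the repeat track and a search against the assembly to make sure that each amplicon is unique, and choose a single-copy autosomal reference in the same way.
3. I'll design short amplicons with similar annealing temperatures, then check for a single product and measure amplification efficiency with a dilution series.
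4. I'll run known bucks and does in replicate, with equal DNA input and no-template controls.
5. For each sample, I'll subtract the reference Cq from the target Cq, then subtract the corresponding difference for a control doe to get ΔΔCq. With efficiencies close to 100%, X copy number is 2 × 2^(−ΔΔCq).
6. I'll keep assays that give about two copies in does and one in bucks, as in any routine validation.

I have no reason to commission sequencing of both sexes to search this assembly for hidden Y. I'll take the three loci from its coordinates and start on the primers today.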